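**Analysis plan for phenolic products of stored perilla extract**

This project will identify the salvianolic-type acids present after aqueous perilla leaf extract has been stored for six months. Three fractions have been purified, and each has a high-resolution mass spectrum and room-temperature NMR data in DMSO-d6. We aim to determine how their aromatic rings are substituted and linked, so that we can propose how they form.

Initial C–H counts will be treated as lower limits, because broadening can conceal aromatic and oxymethine protons in otherwise crisp spectra and exaggerate substitution. Any fraction whose assignments fall short of its formula will receive a few microlitres of D2O and be recounted, with emerging peaks included. If gaps persist, we will acquire HSQC and HMBC warm, initially at 328 K. Since support for these conditions is sparse, we will verify that all atoms and coupling partners are accounted for. Only then will we assign ring substitution.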